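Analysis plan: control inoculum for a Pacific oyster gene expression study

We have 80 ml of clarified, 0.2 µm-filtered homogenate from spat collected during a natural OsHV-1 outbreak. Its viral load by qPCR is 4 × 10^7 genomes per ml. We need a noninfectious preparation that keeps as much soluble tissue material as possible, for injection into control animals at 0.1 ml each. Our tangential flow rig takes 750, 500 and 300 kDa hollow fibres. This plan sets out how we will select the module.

We will select the largest cutoff whose permeate shows no infectivity, with 500 kDa as the starting candidate.

Virion diameter would suggest 750 kDa, but ratings are nominal, and such fibres can pass about 5% of the virus, including infectious particles. That would take our dose from 4 million genomes to 200,000, which could kill susceptible oysters about as effectively as untreated homogenate.

1. We will reserve some feed and run 10 ml through 750, 500 and 300 kDa in order, concentrating tenfold at each stage and sampling each permeate before feeding it onward.
2. All fractions will be restored to the starting volume with virus-free seawater, allowing for samples withdrawn.
3. From qPCR, we will calculate log reduction as log10(feed concentration/permeate concentration) and dose as genomes per ml × 0.1 ml. Clearance will be judged by the remaining dose.
4. We will count SYBR Gold-stained particles on 0.02 µm filters by epifluorescence. Counts of the same order as genome copies will argue against free DNA, although they cannot settle the matter because phages also stain.
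5. We will compare survival of susceptible oysters injected with each fraction, the feed or seawater. This is the deciding step. A permeate qualifies only if the feed kills and the permeate causes no mortality beyond the seawater control. Until then, any qPCR-positive permeate will be handled as infectious.
6. If infectivity remains, we will refilter or lower the cutoff and test again. We will avoid going tighter than necessary, since that probably removes more host protein.

Support for 500 kDa is thin, and a module placed second in a series receives already depleted feed. Any batch filtered directly from homogenate will therefore get its own qPCR and survival assay. We will report a passing batch as having no detected infectivity, since survival cannot prove that virus is absent.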